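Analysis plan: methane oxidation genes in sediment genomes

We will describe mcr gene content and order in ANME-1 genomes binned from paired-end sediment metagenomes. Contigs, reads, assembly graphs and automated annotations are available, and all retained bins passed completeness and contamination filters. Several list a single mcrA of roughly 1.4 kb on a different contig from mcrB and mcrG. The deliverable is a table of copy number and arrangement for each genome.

A table copied from the annotations could report one relocated mcrA where the organism has an ordinary operon and an extra gene. Some ANME-1 keep a full-length mcrA, about 1.7 kb, beside mcrBG and a closely matching copy about 300 bp shorter elsewhere. If assembly stops within the operon copy, possibly because of that similarity, the gene caller may omit what remains. Quality filters cannot exclude this, so each affected bin will be examined as follows.

1. We will record how far every mcr gene lies from its contig ends. A short gene with DNA on both sides was not shortened by a contig boundary.

2. We will examine that gene's neighbors for flanking XerC/XerD-type tyrosine integrases, noting any accompanying COG4090 genes.

3. As the key test, we will search the raw sequence from mcrG to the contig end against full-length ANME-1 McrA in six frames. Very short stretches will be aligned as nucleotides. Predicted proteins will not be used because they omit uncalled fragments.

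4. We will align each fragment and short gene to a complete reference. Pieces of one gene should be complementary apart from assembler overlap. Coverage of the same positions with different neighbors indicates two loci.

5. We will inspect junction-spanning reads and the graph, and check both contigs for similar depth and ANME-1 affiliation to assess misbinning.

Bins with an integrase-flanked short gene and a fragment beside mcrBG will be entered as having a probable assembly-interrupted mcrBGA operon plus a truncated copy. A short gene that runs off its contig and complements the fragment will be entered as possibly split. Too little sequence after mcrG will leave copy number unresolved.

Because the precedent comes only from a few metagenome-assembled genomes, confirmation will require PCR or long reads. We will not classify copies by phylogeny, since short and full-length versions can cluster together, or infer impaired methane oxidation from a copy of unknown function.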